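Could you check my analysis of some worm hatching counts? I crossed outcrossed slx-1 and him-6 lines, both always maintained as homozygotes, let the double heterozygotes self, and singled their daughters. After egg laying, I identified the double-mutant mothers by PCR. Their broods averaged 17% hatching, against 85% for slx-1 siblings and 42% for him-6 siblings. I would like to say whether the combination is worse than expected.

Go ahead with the usual comparison. Stock history is a concern when homozygotes descend from balanced parents, since this genotype can look completely lethal when derived from him-6/nT1. Your mothers came from ordinary heterozygotes with no balancer in the pedigree, so there is nothing to rebuild.

Independence predicts 0.85 × 0.42, or about 36% hatching, and you have roughly half that. Calculate confidence intervals with each mother as a replicate. If the shortfall exceeds that uncertainty, report a synthetic reduction in viability.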